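Dear colleague,

Seeing a Myo7a-promoter reporter stay dark in the cochlea's basal outer hair cells, you might decide that they lack MYO7A protein. They have it, probably made from another transcription start site that the reporter doesn't follow.

Unedited DNA barcodes can deceive too. In zebrafish whose recording system is unlocked by heat and a drug, one shock leaves most barcodes blank, probably because few cells get switched on. Both tools leave cells out, making a technical gap look like biology. Now consider your proposal.

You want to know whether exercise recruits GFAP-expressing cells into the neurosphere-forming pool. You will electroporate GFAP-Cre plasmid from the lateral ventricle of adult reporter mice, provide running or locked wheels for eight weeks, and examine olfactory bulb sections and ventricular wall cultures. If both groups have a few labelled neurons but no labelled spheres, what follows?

You too would be interpreting a blank without knowing whether the tool reached the relevant cells. Your sphere founders resemble those dark hair cells, and you could wrongly dismiss their response to exercise. Changing promoters or repeating pulses is unpromising here, because the delivery route probably does the selecting.

Adult electroporation chiefly labels the ependymal layer and misses the sphere-forming lineage, even after eight weeks. Its recipients make occasional neurons, so those offer no reassurance, and in culture they form only short-lived 5–10-cell clusters. Please use tamoxifen-induced GFAP-CreERT2, remembering that deeper astrocytes also recombine. Confirm full-sized, passageable labelled spheres in about three mice before comparing exercise groups.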